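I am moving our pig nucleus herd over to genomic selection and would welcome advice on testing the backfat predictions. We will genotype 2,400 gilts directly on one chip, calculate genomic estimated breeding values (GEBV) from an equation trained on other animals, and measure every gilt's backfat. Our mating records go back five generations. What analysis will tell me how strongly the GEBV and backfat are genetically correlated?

I would run bivariate REML with the GEBV residual left free. You could argue that a sum of marker effects must have heritability 1 and needs no residual. Yet in beef cattle with imputed genotypes and recorded pedigrees, estimates can sink to roughly 0.4. Whether directly typed pigs show any such gap is unsettled, so presume neither outcome. Letting your data decide costs only two parameters.

Exclude gilts whose genotypes contradict their recorded parents, then use all five generations for the relationship matrix. Pre-adjust backfat and remove any contemporary group holding just one gilt. The GEBV gets a mean, and backfat gets contemporary group.

Ask the software for the additive and residual variance of each trait, plus the additive covariance. Request the residual covariance too, because every gilt supplies both values.

From that fit, calculate GEBV heritability as additive variance over additive plus residual variance. It shows how much of the GEBV variation follows your pedigree. Put it beside the genetic correlation in your herd report, with both standard errors.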